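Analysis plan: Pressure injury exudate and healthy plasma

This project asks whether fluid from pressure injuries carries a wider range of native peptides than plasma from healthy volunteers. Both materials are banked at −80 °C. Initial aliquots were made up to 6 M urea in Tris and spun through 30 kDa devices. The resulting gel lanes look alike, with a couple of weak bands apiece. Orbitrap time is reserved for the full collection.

The initial buffer contained neither surfactant nor acid. Wound fluid filtered in plain urea gives deceptively bare lanes and fewer identifications, so its resemblance to plasma cannot yet be interpreted. Running those filtrates on the Orbitrap would carry the loss forward. For now, they document urea-only recovery.

Our first task is to extract one exudate three ways: without additive, with RapiGest at 0.05% final, and with trifluoroacetic acid at 0.1%. Enrichment of the banding by either additive will identify extraction as a bottleneck. The recipe has had little validation and may behave differently across fluids, so one plasma will be tested likewise. We will select a common buffer on unique peptides, which reveal differences that protein numbers can miss.

For every preparation, we will add 300 µL of freshly made 8 M urea in 10 mM Tris, pH 7.4, with the relevant additive, to a full 100 µL of sample, as smaller inputs reduce identifications. Following 30 minutes at room temperature, we will load a buffer-rinsed 30 kDa regenerated cellulose device and centrifuge for 30 minutes at 14,000 g. We will then pass 100 µL of extraction buffer through and combine both fractions.

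We will view about 22 µL of this pool next to 1 µL of starting material on a 10–20% Tricine gel stained with silver. For sequencing, 80 µL will receive 5 µL of 10% formic acid before StageTip cleanup and LC-MS/MS, with no digestion. The search will allow any cleavage site, deamidation and oxidised methionine, at a 1% false discovery rate.

To gauge technical variation, we will filter two halves of one mixture separately. Calling a peptide missing from either fluid will require repeated preparations and injections. We expect severalfold more peptides in exudate than in plasma, and will compare counts over equal numbers of injections without treating them as absolute amounts.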